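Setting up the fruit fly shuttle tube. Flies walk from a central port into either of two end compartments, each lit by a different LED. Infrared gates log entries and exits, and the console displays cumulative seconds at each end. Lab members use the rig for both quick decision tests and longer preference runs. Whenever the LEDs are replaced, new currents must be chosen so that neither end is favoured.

A setting accepted from equal console totals may be labelled neutral while most flies go the same way first. The LED that holds them longer tends to get dimmed until it draws fewer entries. This pattern comes from walking bees, so verify it in flies.

1. Fix your readout and run length, because a time balance holds only for its own window.
2. Light each end alone and count the entrants that leave. Unequal fractions warn that the readouts will conflict.
3. Test several intensity ratios and fit your readout against log ratio. Use 0.5 for first entry, or 0 for (tA − tB)/(tA + tB), where t is time per end. These targets can require different currents.
4. Retest with fresh flies, requiring the confidence interval to lie within a preset margin, to exclude a lucky fit.
5. Extract first entries and per-second occupancy from the gate log, because totals conceal early leads that reverse.
6. If the readouts conflict, change colours or use equally exposed controls as the baseline. More adjustment will probably only swap biases.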